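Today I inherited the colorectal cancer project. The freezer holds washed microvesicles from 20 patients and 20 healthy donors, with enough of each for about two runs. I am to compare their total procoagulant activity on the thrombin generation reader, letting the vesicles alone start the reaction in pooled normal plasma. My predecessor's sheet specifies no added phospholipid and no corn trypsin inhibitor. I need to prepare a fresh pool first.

Those two omissions won't be enough. Tissue factor pathway inhibitor (TFPI) would leave my weakest samples with unfinished curves and scattered duplicates, wasting scarce material. I'll therefore pretreat the pool, calibrator portion included, with inhibitory anti-TFPI antibodies for 15 minutes at 37°C, trying 100 µg/mL first. With that brake off, background activation matters, so I'll draw into low-contact-activation Monovette citrate tubes and discard the first. Tube choice is less well established, so before thawing study samples I want flat treated blanks over 90 minutes and complete curves from spare healthy vesicles.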